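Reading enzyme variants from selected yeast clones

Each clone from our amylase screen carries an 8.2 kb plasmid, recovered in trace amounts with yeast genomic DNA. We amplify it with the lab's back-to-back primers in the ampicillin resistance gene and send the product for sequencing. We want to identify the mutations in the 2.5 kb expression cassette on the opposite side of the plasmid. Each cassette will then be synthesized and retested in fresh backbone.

1. Compare the primer positions with the region you must report. Back-to-back oligos supply about 50 bases of the product, masking any variants beneath them. That matters when every base of a circle is wanted. In that case, inward-facing primers spanning about 130 bp, used with PrimeSTAR GXL, give a full-circle product with both sites repeated internally. Here only the cassette is carried forward, and the primers lie kilobases away, so the standard pair is right.
2. Run the usual long PCR with a high-fidelity enzyme. Include the parent plasmid to show that the reaction works and a water blank to reveal contamination.
3. Check for an 8.2 kb band and purify it, so that leftover primers and stray products do not consume reads.
4. Sequence the product and trim the primers from its ends, since those bases came from the oligos.
5. Align the cassette to the parent sequence and list the differences for synthesis. The whole cassette was copied from the clone's own plasmid, so no additional primer pair is needed.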